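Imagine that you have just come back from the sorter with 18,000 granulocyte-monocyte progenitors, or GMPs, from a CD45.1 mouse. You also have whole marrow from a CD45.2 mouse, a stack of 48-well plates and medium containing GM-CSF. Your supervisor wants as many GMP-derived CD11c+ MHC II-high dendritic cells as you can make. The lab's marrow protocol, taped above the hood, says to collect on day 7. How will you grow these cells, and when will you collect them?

Clear three weeks on your calendar. That taped protocol mainly collects dendritic cells, or DCs, from monocyte-dendritic cell progenitors, the MDPs, which peak by about day 7. DCs from GMPs peak after the second week. You might expect a committed progenitor to finish quickly, but GMPs appear to go through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors first. The delay seems intrinsic, so neither heavier seeding nor extra GM-CSF should be expected to remove it.

First, put 500–1,000 GMPs and 50,000 CD45.2 filler cells into each well.

Second, replace half the medium with fresh GM-CSF medium every three to four days, for up to 21 days. If you see hardly any donor DCs after a week, keep feeding. That is normal.

Third, count replicate wells on days 7, 14, 17 and 21. Multiply live cells by the donor fraction, then by the DC fraction among donor cells. Pick the day with the greatest number, because a percentage can climb while the culture shrinks. If you get only one harvest, aim for days 16–21.

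Fourth, pipette gently to recover floating and loosely attached cells. Leave the adherent macrophages behind.

Fifth, sort live CD45.1+ CD11c+ MHC II-high cells, excluding macrophage-like cells and MHC II-intermediate precursors.

Finally, check CD32b, after making sure that your CD16/32 blocking antibody does not mask it. Most of your DCs should be positive. However, MDP-derived DCs also express it by day 21, so only the congenic marker tells you where a cell came from. For the same reason, comparing early MDP-derived DCs with late GMP-derived DCs mixes origin with culture age.

This schedule rests on one laboratory's work with GM-CSF-conditioned medium, so find the peak in your own medium. Do not assume that it carries over to FLT3 ligand, added IL-4 or human cells.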